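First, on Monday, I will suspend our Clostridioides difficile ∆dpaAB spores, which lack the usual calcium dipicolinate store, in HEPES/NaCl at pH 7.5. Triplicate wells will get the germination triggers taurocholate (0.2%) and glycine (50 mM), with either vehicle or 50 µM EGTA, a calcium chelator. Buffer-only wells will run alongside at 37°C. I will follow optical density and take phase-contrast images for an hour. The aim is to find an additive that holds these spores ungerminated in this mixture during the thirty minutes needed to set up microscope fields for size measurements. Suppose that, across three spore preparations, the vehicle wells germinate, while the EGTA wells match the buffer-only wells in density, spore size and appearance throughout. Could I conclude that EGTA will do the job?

Could these spores germinate without my seeing it? Much of the usual fall in optical density comes from releasing calcium dipicolinate and taking up water, so spores lacking that store give a smaller signal. A flat trace alone might therefore be weak evidence. Here, though, the vehicle wells visibly germinate, which shows that the readouts work in this mutant. The images also give a separate check, since cortex breakdown and core hydration change size and appearance. Matching the buffer-only spores on all of these counts is meaningful.

Is it suspicious that a calcium chelator would work on spores without their calcium store? They can still carry some calcium, and reagents can supply traces. EGTA binds calcium tightly at pH 7.5, so 50 µM could plausibly remove a small pool. It might instead act through another metal or some other route. Would that alter the decision? No, because the aim is to hold spores still in this particular mixture, and that is what the experiment tests directly.

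Might EGTA merely delay germination, or allow an early, invisible signalling step? Either is possible, but observation lasts sixty minutes and setup takes thirty, which gives a twofold margin. The wells are also at 37°C, so a cooler period on the bench would be unlikely to hasten germination. An internal change that leaves the dimensions untouched would not spoil a size measurement.

Could the additive itself shrink or swell the spores? At 50 µM it adds almost nothing to the osmotic strength of a saline buffer containing 50 mM glycine. More directly, size is compared with buffer-only spores throughout and does not differ. Agreement across three preparations also makes one unusually sluggish batch an unlikely explanation, especially as each germinates with vehicle.

Yes, given those results, I would conclude with good confidence that 50 µM EGTA holds these spores ungerminated in this mixture for the thirty minutes required, and I would go ahead and use it for the size measurements.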